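The program FTMap finds potential drug pockets by counting where simulated probe molecules cluster on a protein. Its customary threshold comes from soluble proteins and rejects many real pockets in membrane receptors, probably because competing sites draw probes away and neighbouring spots split the count.

Gene hunting in maize has a comparable weakness. Requiring a fertility-restoring mutation in every fertile descendant can eliminate the right gene, because some plants owe their fertility to new mutations elsewhere. Those exceptions need genetic tests of their own.

Both procedures turn a usual characteristic into a necessary one, and so lose true cases before examining them.

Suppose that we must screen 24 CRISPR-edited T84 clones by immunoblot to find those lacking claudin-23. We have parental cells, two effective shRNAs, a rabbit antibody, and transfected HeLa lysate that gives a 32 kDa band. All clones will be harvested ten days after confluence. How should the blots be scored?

The tempting criterion is loss of signal at 32 kDa. Like the soluble-protein threshold, it is borrowed from another setting, and like the maize rule, it admits no exceptions. Native T84 claudin-23 runs near 130 kDa, probably as an SDS-stable oligomer, a fact that neither analogy could supply. Missed protein here means false knockouts, since even unedited clones would look empty.

The transfected lysate therefore cannot tell us where to score. First run parental cells carrying each shRNA beside a non-silencing control, matched for differentiation, and image uncut lanes spanning 15–250 kDa. Identify the bands that fall with both shRNAs. Then screen the clones on whole membranes with a parental lane on each, keep those that lose the validated bands, and confirm that their junctional staining disappears.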